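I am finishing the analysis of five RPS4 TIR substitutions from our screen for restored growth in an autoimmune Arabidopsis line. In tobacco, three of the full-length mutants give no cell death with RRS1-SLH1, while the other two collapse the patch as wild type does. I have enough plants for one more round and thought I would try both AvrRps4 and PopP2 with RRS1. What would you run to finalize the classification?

Your two death-inducing alleles are still unclassified, and extra effectors are unlikely to settle them. A TIR defect hidden in the overexpressed pair can stay hidden whichever trigger you use. High expression may compensate for it, or the intact complex may signal differently from the isolated domain.

Spend most of your plants on that isolated domain. Clone all five changes into RPS4(1–250)-GFP and express each by itself. Give every leaf a wild-type fragment patch and a GFP patch, then read death around day three. Use the remaining plants to test the full-length proteins with RRS1 plus AvrRps4 and to repeat the separate RRS1-SLH1 test. Harvest both construct types for immunoblots while the tissue is intact.

A repeatable loss of death in either format, with normal protein levels, means impairment. An inactive fragment therefore counts even when its full-length counterpart kills. An allele that works in both remains a possible passenger.

Follow up possible passengers and split results genetically, since how well a fragment-only defect predicts suppression in Arabidopsis is not established.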